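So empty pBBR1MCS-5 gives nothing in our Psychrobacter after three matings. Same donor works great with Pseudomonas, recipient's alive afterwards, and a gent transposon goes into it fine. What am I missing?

Most likely pBBR1 doesn't replicate in your strain, despite its broad host range. Your controls largely clear the donor and selection, and a transposon doesn't need to replicate. Results with pBBR1 in Psychrobacter vary between labs, so check this with the mating below.

If you just need a gene in there, I'd use mini-Tn7 with its helper plasmid, or put the gene inside your working transposon and compare several insertions. If you need a plasmid, try an RSF1010 derivative or, better, a shuttle vector with a native Psychrobacter replicon, such as pPS-BR. You can also add a native rep gene, with its promoter and origin, to your vector.

Less likely are restriction of sites the transposon vector lacks, or weaker expression of this gent cassette. Mate the empty new vector, pBBR1 and the transposon side by side, plating on your usual selection and the lowest concentration that stops the recipient. If only the new plasmid and the transposon work, that points to replication. Colonies only on low gent suggest the marker (confirm by PCR). If both plasmids fail, go chromosomal.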